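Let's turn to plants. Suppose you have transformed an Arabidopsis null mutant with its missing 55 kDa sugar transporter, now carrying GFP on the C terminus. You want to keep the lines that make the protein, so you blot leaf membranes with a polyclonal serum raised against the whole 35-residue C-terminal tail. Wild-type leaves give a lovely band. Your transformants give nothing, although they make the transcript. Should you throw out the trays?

Keep watering them, because you have never shown that this serum can see the fusion.

You will object that it is polyclonal, that all 35 residues are there, and that SDS has unfolded everything. But the response to a short peptide can be dominated by one or two epitopes. If those include the free carboxyl group at the end, then attaching GFP turns part of the epitope into a peptide bond. Unfolding won't undo that, and you can lose the entire signal. The evidence for this failure is slim and the mechanism unproven, so let your own blot decide.

Run wild type, the null and your transformants twice over. Give one membrane the tail serum, and give the other anti-GFP or an antibody against a distant part of the transporter. Now look near 55 plus 27, or 82 kilodaltons.

If only the second antibody shows that band, and the null lacks it, your plants make the fusion and your serum is blind to it. Choose lines using the antibody that works. If neither shows it, write "expression unconfirmed" in your notebook.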